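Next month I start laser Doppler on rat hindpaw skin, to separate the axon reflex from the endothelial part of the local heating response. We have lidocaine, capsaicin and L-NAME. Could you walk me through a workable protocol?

I'd compare vehicle, lidocaine, L-NAME and both drugs together, using one heating run per site. In human skin the early peak is mostly axon reflex and the plateau largely NO-dependent, but the separation can be less clean in rats, so pilot that first.

Use stable anaesthesia, such as 1.5% isoflurane, hold core temperature at 37 °C and monitor blood pressure. Fix a combined heater and Doppler probe to the same paw region each time, without pressing. Hold the skin at 33 °C for a 10 to 15 minute baseline, warm at about 0.1 °C per second to 41 or 42 °C, and hold for 30 to 40 minutes. Avoid going hotter, which recruits more nociceptors and risks injury.

For nerve block, inject about 20 µL of 1 to 2% lidocaine without adrenaline intradermally. Give L-NAME the same way, with 10 mM as a pilot concentration, since systemic dosing raises blood pressure. Allow about 30 minutes for injection hyperaemia to settle, and inject saline in the other paw as the control. Lidocaine may wear off during heating, so check its duration in pilots. If it fades, use topical lidocaine/prilocaine cream for 45 to 60 minutes.

Express results as conductance (flux divided by mean arterial pressure), measuring the peak in the first five minutes and the final five minutes of plateau. Finish with local sodium nitroprusside for a maximum, and record biological zero during occlusion. Lidocaine should mainly reduce the peak and L-NAME the plateau, with the combination showing their overlap. Call the L-NAME-sensitive part NO-dependent, as it isn't necessarily all endothelial.

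Keep capsaicin for a separate site, where loss of its flare checks your lidocaine block. Capsaicin desensitisation is a useful follow-up to implicate TRPV1-expressing fibres, but needs separate, pretreated animals. Six to eight rats per comparison is a reasonable starting estimate, refined from your pilot variability.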